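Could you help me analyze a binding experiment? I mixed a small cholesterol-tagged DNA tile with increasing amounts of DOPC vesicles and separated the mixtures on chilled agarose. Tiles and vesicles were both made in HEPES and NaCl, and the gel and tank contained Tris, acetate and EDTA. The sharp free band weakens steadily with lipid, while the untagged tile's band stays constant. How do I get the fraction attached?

Rebuilding this assay in haste would waste usable data. Anchoring can be overestimated when magnesium in the sample or gel bridges DNA to lipids, but your solutions contain no divalent salt.

Go ahead with ordinary densitometry. Subtract background, measure the free band with lipid (I) and without it (I₀), and plot 1 − I/I₀ against lipid concentration. Experience with these assays is mixed across labs, so confirm numerically that the untagged band holds steady at your highest concentration. Report the curve as membrane association, since it cannot establish insertion.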